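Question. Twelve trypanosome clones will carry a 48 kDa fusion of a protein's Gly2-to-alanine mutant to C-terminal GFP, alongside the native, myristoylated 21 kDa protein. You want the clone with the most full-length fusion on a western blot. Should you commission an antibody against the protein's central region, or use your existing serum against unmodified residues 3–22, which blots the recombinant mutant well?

Model answer. Confusion with the native protein is the natural worry, but 21 and 48 kDa separate easily.

A subtler issue is that one localised probe faces two chemical forms, and may report only one. Gene-trap primers, for instance, overlook transcripts from which their target has been spliced out. Here, neighbouring myristate could hide the native protein from the serum, leaving its band faint or absent.

That would mislead only if a myristoylated band entered the comparison. The ranking uses the fusion alone, and without Gly2 it cannot be myristoylated in any clone. However badly the native band is underestimated, the order stays the same.

A new antibody would therefore add nothing to this decision. Use the existing serum, load equal cell numbers, and choose the clone with the strongest 48 kDa band within the linear range.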